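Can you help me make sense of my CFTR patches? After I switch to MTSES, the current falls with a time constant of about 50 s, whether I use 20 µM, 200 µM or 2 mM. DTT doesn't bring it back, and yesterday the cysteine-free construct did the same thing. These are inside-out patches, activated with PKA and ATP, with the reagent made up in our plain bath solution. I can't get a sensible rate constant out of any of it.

You are most likely measuring rundown. Modification should speed up with concentration, yet your decay is unchanged over a hundredfold range, survives DTT and needs no cysteine. If "plain bath solution" means that it lacks ATP and PKA, switching to MTSES also withdraws what keeps CFTR active.

The quickest test is to make the same switch, through the same line, with no MTSES. If the current falls as before, work through these causes:

1. ATP withdrawal closes the channels. If restoring MgATP alone brings the current back, this is the explanation, and 50 s may largely reflect bath exchange. Keep 1 to 2 mM MgATP in every solution, including the DTT.

2. Phosphatases in the patch dephosphorylate CFTR once PKA is removed. In that case, recovery needs PKA as well as ATP. Keep the catalytic subunit present throughout, at the concentration you use for activation.

3. Channels can also be lost irreversibly, particularly with the less stable cysteine-free construct. If ATP and PKA together fail to rescue the current, work at room temperature, apply reagent soon after activation plateaus, and reject patches that drift quickly.

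For the next attempt, split one batch of complete activating solution between the two lines, and add MTSES to one from an ice-cold water stock just before use. PKA preparations often contain DTT, which consumes MTSES, so check how much you carry over, especially at 20 µM. Record a minute or two of stable baseline and a mock switch, and confirm that the cysteine-free construct now holds steady. Millimolar MTSES may cause some reversible block, so judge modification by what remains after washout.

Then choose concentrations giving time constants well above your exchange time and at least five times shorter than any remaining rundown. Plot the reciprocal time constant against three concentrations: the slope is your rate constant, and the intercept should match rundown. I wouldn't try to extract rates from the existing recordings.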